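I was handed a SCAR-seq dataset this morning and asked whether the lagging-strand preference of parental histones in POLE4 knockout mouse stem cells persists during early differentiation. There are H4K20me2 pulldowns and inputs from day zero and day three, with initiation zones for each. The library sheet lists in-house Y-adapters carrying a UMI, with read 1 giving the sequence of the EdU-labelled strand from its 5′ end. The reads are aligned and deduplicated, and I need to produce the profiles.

My first question is which strand the reads represent. With IDT xGen UDI-UMI adapters, they reportedly represent the complement of nascent DNA, and I would have to negate the score. That report concerns one product, and simply carrying a UMI does not imply it. Here read 1 gives the labelled strand itself, so I will use the ordinary (F − R)/(F + R), with F and R taken from forward and reverse read 1 alignments.

I will bin each strand at 1 kb, scale to counts per million and smooth over 30 bins each way. After subtracting input and clipping at zero, I will remove bins with both strands below 0.3. Then I can average each day's scores around its own initiation zones.

A lagging preference will appear as positive values on the left and negative values on the right. Day zero already serves as my known reference and should show a moderate bias of that kind. If day three is flatter, I will describe it as reduced asymmetry, since partition alone cannot separate recovered recycling from loss on the favoured strand.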